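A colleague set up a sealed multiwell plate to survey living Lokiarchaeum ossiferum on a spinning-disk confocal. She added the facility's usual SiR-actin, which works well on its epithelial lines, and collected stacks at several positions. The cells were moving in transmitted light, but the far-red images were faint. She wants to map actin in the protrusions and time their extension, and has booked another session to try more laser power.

She should change the probe before raising the power. Success in epithelia does not predict labelling of Asgard actin, and both SiR-actin and FastAct_X stain this species poorly. Original SPY650-FastAct does label its bodies and moving protrusions. She should add it at 1:1,000, wait at least three hours with oxygen excluded, and use the weakest 640 nm illumination that shows the protrusions. Those wells will supply the actin map. Because the dye cuts extension speed by about half, her timings should come from dye-free wells of the same culture, filmed by differential interference contrast.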